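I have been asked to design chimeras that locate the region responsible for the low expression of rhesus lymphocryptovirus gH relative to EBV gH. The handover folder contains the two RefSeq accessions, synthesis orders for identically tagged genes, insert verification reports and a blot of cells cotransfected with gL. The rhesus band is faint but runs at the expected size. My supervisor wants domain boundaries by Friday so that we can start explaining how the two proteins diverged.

These swaps could end up mapping a database mistake. RefSeq rhesus gH has a probable assembly error near residue 614 that stays in frame, removes a cysteine and cripples expression. Verified inserts and strong homology cannot exclude it. I will first compare every residue with the independent long-read sequence from that strain and several homologues, then replace only the disputed segment. I will blot both versions beside EBV gH, with gL, using dilutions of equal total protein. Chimeras are worth designing only if a gap remains, which I must measure.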